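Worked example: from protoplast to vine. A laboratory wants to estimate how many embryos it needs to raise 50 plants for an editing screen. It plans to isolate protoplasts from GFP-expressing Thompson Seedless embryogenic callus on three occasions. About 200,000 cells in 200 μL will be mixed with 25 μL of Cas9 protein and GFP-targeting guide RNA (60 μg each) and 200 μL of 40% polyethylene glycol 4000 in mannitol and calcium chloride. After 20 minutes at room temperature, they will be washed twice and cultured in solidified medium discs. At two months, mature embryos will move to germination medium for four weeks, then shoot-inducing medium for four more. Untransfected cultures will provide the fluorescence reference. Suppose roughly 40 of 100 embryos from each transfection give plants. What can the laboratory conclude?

I start with what the 40 out of 100 measures, which is the conversion of mature embryos into plants. Those embryos come from cells that have already been through digestion, PEG, Cas9 delivery and disc culture, so the rate applies to the material the laboratory will actually use. Early losses affect how many embryos appear, but need no further correction here. Similar results from three isolations make it a reasonable planning figure.

I do wonder whether the embryos counted will represent those used later. Grapevine somatic embryos vary in form, and malformed ones convert poorly, so scaling up could mean accepting worse material. But each transfection already supplied about 100 embryos, and the target needs only modestly more than one such batch. Conversion would have to fall to about a third before 150 embryos yielded only 50 plants on average. With the same selection criteria and two or three transfections to draw on, I see little reason to expect that.

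I also ask whether 50 plants could be mistaken for 50 edited plants. Nothing selects for editing, so the edited number could be much smaller. However, the stated aim is to raise plants for a screen, and finding that fraction is the screen's job. It doesn't alter this calculation.

I conclude that the transfected cultures regenerate at about 40% per mature embryo, so about 125 embryos should give 50 plants on average. Since that would fall short nearly half the time, I would transfer about 150, expecting 60 plants with a rough sampling standard deviation of six. Two transfections on this scale should supply them, with plants about four months after isolation. Editing frequency can then be measured by GFP loss against the untransfected reference and confirmed by sequencing.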